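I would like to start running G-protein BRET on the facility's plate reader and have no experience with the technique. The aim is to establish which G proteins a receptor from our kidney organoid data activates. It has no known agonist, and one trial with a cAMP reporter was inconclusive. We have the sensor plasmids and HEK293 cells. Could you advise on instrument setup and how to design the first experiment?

Without an agonist, look for constitutive activity by titrating receptor DNA against fixed sensor DNA. With dissociation sensors, activation lowers BRET.

Check your sensors against the reader's filters first. Rluc8/GFP2 sensors such as TRUPATH need roughly 410 and 515 nm with 5 µM coelenterazine 400a. NanoLuc/Venus sensors need roughly 460 and 535 nm with furimazine. Use luminescence mode, top reading, 0.5 to 1 second integration, and fixed gains that avoid saturation.

Start with Gs, Gi1, Gq and G13. In white 96-well plates, transfect about 30,000 cells per well with 50 ng total sensor DNA and 0, 1, 3, 10 or 30 ng receptor, balanced with empty vector. Include untransfected wells, donor-only wells and positive controls with and without agonist: β2-adrenergic for Gs, D2 for Gi, H1 for Gq and thromboxane TP for G13. Run one control alone first to learn the timing.

After 48 hours, replace the medium with HBSS containing 20 mM HEPES, add substrate, and read after a consistent five minutes. Divide acceptor by donor emission, using triplicates on three days.

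Look for BRET falling with receptor dose while donor counts stay comparable, since sensor expression can shift the ratio. Confirm Gi hits with overnight pertussis toxin at 100 ng/mL. Flat results may just mean little constitutive activity, so verify surface expression, then try receptor-G protein BRET under nucleotide-depleted conditions.

Your inconclusive cAMP trial excludes neither Gs nor Gi, since their effects can cancel if a receptor activates both. If you repeat it, compare receptor with empty vector at 0, 5 and 50 µM forskolin, because low background favors detecting Gs and high background favors Gi. Include pertussis toxin wells at 5 µM to expose any masked Gs activity.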